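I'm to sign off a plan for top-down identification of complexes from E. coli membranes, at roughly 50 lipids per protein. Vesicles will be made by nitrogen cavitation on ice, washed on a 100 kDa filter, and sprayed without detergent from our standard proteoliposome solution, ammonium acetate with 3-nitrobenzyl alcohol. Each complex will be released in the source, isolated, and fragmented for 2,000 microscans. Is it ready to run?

Heat damage during vesicle formation comes to mind first, but cavitation on ice avoids the local heating of sonication.

What bothers me is that a solution devised for an artificial model is being handed on to the natural material. Such recipes reflect whatever was hardest about the model. If that was removing a great deal of packing around each molecule, they can be more forceful than the real sample requires and still ignore its chief difficulty.

Our proteoliposomes may have twenty times as much lipid per protein as these membranes, which is probably why they call for a strong agent. The native vesicles' difficulty is aggregation, and nothing in the plan addresses it. I can't say that the strong agent would harm the complexes, but I could lose the spray before collecting enough fragments to name them.

I'll change the final solution before signing, so that the supercharging suits a protein-dense membrane. Plain glycerol, which we habitually remove, is enough for in-source release from these vesicles and can keep them spraying for over two hours. After the wash, I'll make the sample 500 mM ammonium acetate, 5% (v/v) glycerol and about 300 μg/mL protein, leaving out the nitrobenzyl alcohol. Since 5% isn't an established optimum, I'll first compare it with no glycerol at fixed settings, looking for more resolved complexes and steady signal through all 2,000 microscans.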